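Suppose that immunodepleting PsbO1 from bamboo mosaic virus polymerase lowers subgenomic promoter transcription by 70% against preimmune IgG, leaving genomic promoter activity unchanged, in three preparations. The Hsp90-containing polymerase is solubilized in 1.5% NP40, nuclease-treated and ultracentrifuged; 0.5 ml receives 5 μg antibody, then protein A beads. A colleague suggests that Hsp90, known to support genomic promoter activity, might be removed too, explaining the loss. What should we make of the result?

Let's put amounts on our colleague's idea. Five micrograms of IgG is about 33 pmol, or at most 67 pmol of binding sites, and fewer if only some of the antibody is specific. We don't know the Hsp90 concentration, but that could remove a meaningful amount if it were tightly associated with PsbO1. Wholesale trapping on shared membranes is less likely, because 1.5% NP40 is roughly a hundred times its critical micelle concentration, ultracentrifugation removes large fragments, and nuclease reduces RNA bridging. Preimmune IgG accounts for nonspecific losses on the beads.

Now we set the two activities side by side. Hsp90 supports genomic promoter activity, so removing enough to matter should lower that activity. We instead have about 100% of genomic activity against 30% of subgenomic activity in the same preparations. That also argues against bulk removal of the polymerase.

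Could the genomic assay be saturated and hiding a loss? If template were exhausted or product had plateaued, it could. However, these extracts usually copy only a small part of the added template, and the assay would have to conceal a roughly threefold loss completely. A dilution of the extract would confirm proportionality. Alternatively, Hsp90 could be in excess for genomic transcription yet limiting for subgenomic transcription, but that requires an extra, stronger dependence for which we have no evidence.

We should read this as a selective requirement for PsbO1, or something tightly associated with it, for efficient subgenomic promoter transcription in vitro. Hsp90 co-depletion is an unlikely explanation, because the activity known to depend on it is intact. Blotting the depleted extract for Hsp90 would answer our colleague directly, and restoring activity with purified PsbO1 would establish that PsbO1 itself is the missing factor.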